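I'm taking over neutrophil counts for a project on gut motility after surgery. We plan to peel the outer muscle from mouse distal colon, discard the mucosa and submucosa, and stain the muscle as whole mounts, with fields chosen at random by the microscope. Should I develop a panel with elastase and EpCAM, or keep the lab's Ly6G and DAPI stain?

Cherry-picking busy fields would be the usual complaint, but the microscope chooses them. I do pause at trusting one identifier in a new tissue, since it may be shared by local residents. Primers meant for one diatom genus, for instance, also amplify another in Arctic water and inflate the species count.

For that to happen, though, the other carrier has to be in the sample. In mouse colon it is the distal colonocyte, which expresses Ly6G strongly even without inflammation. That is why counts in full-thickness sections need an independent marker and exclusion of epithelium. My colonocytes will all leave with the mucosa before any antibody goes on.

An EpCAM channel would therefore have nothing to exclude. I'll keep Ly6G and DAPI, count positive cells in the same number of fields from each whole mount, and report one average per mouse.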